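Can you trust the description on a stock tube? The yeast Pichia pastoris X-33 is labelled wild type, but descends from a mutagenized parent and makes histidine poorly. In medium without histidine, its growth rate understates what the species can achieve.

Hamster cells are called receptor-negative in tests of particles targeted to human EGFR. Nevertheless, a weak signal can appear that free antibody blocks, probably because the particles bind the hamster's equivalent receptor. Counting this as nonspecific delivery inflates the background. Both descriptions omit something that bears directly on the readout.

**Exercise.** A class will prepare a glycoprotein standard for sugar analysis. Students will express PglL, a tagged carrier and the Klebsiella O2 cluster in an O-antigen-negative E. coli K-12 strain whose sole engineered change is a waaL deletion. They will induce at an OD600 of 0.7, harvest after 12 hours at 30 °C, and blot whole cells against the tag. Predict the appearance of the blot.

**Solution.** The host is presumed inert on the strength of a short description. Whatever that description leaves out still operates, and will be read as a property of the introduced system. As with X-33, performance may be understated. As with the hamster cells, the source is something present, so a supplement is not the answer. Expect a strong unmodified band beneath a faint ladder, which students might misread as evidence that PglL handles galactan badly.

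A disrupted wbbL stops K-12 making O-antigen, but its other O-antigen genes remain and can inhibit foreign glycosylation by an unknown route. With this enzyme and glycan, conversion can be around 10% with wbbH–wbbL present and around 90% without it. The evidence covers few carriers, and other systems reach high conversion with the block intact.

Therefore measure G/(G+U) before the class, where G is the background-corrected ladder and U the unmodified band on an unsaturated blot. If it is low, delete wbbH through wbbL by Lambda Red, excise the marker, and compare conversion and purified sugar per litre under identical conditions.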